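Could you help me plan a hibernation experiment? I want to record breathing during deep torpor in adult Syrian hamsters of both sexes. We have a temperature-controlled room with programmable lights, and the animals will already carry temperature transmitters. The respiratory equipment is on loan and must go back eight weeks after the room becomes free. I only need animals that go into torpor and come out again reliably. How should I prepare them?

Plan their feeding along with the room settings. With only cold and short days, Syrian hamsters take about three months to hibernate, and your equipment would be gone.

Pilot this entire schedule. Hold the animals at 5 °C with 8 hours of light daily for three weeks. Choose those then weighing 115–135 g, because hamsters above 140 g often fail to hibernate normally. Leaving the room unchanged, give 10 g of food on day one, 5 g on day two and 3 g daily afterwards. Expect almost all, of either sex, to enter around ten days into rationing, although that timing comes from one outbred stock and needs checking in yours.

Food shortage is probably what prompts entry. To test that, randomly assign weight-matched companions to unlimited amounts of the same food.

Read core temperature every 90 minutes for three to four weeks from the first ration, and count repeated spontaneous rewarmings separately from entry. Failed arousal can be fatal, so settle your warming and refeeding rules beforehand. If the rationed animals enter early and keep cycling, record their breathing in weeks five to eight.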